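Anyone imaging a mouse's brain before and after radiotherapy would assume that fading signals mean damaged tissue. But X-rays can degrade the plastic window on the skull, by a mechanism still unknown. Unirradiated controls can't reveal this, because their windows escape too.

Or take prostate cancer cells deprived of hormones. Anti-androgens can increase their viability-dye signal without increasing their number, apparently because each cell turns over more dye. Cell-free blanks look fine. In both fields, the treatment reaches the measuring system by a route that the customary control misses.

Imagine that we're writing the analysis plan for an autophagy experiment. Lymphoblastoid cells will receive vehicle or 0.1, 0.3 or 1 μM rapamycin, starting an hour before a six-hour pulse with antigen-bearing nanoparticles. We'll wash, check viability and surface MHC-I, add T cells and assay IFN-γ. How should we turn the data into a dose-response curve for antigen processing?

We see processing only through the coculture, as the imager sees neurons through plastic, and our drugged cells help make the signal, as the prostate cells do. Our viability and MHC-I checks resemble those reassuring blanks. They can look normal, as can uptake, while washed-out rapamycin reduces responses even to peptide needing no processing. That downward direction is a particular observation, thinly documented and unexplained. A raw curve could thus suggest that inducing autophagy damages processing.

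So expect values below vehicle, and put a minimal-peptide arm at every dose, including zero. Match its vehicle response to that of the particles, keeping both short of saturation. Within each experiment, take the log drug-to-vehicle ratio for particles and subtract the one for peptide. Assuming that suppression scales both equally, the remainder is particle-specific. Plot that, test it against zero, and call it processing only after checking that labelled-particle uptake doesn't account for it.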